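Just 0.01% saponin, a mild detergent, can remove a protein from the rim of mature Toxoplasma cysts when present throughout staining. The protein then appears to have migrated inward. An additive that sounds gentle can still overwhelm a delicate association.

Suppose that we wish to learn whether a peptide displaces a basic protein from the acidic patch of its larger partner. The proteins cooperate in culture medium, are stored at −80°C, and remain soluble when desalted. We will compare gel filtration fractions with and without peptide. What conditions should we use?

Again something loosely attached must stay put during processing, or its removal will resemble a natural absence. Salt takes the detergent's place, screening charges while the column separates the partners. The control could fall apart unaided, concealing any displacement.

Start almost without salt, well under the familiar 50 mM. Judging from the one pair documented, an active complex may last at 5 mM NaCl and mostly dissociate at 10 mM. Put both proteins, the peptide and the column into 20 mM HEPES, 5 mM NaCl, pH 7.2. Displaced basic protein may adsorb harmlessly, so score its loss from the complex fractions. Verify both binding and displacement without resin, by native mass spectrometry near 5 mM ammonium acetate.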